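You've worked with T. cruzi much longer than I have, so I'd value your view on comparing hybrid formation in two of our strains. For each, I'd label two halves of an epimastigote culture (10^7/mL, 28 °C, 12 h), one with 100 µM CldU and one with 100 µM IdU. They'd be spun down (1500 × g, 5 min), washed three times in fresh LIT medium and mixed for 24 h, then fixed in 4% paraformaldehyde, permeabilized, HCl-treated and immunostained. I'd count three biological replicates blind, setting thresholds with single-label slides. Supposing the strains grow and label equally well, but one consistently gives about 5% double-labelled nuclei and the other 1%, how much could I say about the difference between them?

The single-label slides share the mixed samples' chemistry, so when each strain's controls receive both antibodies, their thresholds account for cross-reactivity, bleed-through and background. What those cells never experience is a day beside the oppositely labelled population, so errors arising there would not cancel automatically.

One such error is carryover of free analogue. If each spin leaves roughly 2–5% of the liquid, three washes and the final resuspension reduce 100 µM to about a nanomolar or less. Release from intracellular pools adds some, but the cells occupy well under a thousandth of the culture volume, and any released analogue competes with nucleosides in LIT. Producing a convincing second label would probably take orders of magnitude more. Shared analogue would also faintly label most replicating cells instead of marking a distinct few, and strains that grow and label equally should take it up similarly. It is a poor explanation for a fivefold gap.

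Another difference is that oppositely labelled cells can overlap on mixed slides. This need not cancel between strains, because one may form more rosettes. However, about four extra nuclei in every hundred would have to be misread, which is unlikely when scoring individually resolved nuclei within a clear cell outline and distinguishing them from kinetoplasts.

The reasonable conclusion is that one strain produces nuclei carrying DNA from both labelled populations about five times as often under these conditions, supporting a higher frequency of within-strain genetic exchange. The percentages are not absolute hybridisation rates, since exchanges between identically labelled cells are invisible, but that undercount applies equally to both strains in equal mixtures. Whether the products are viable, stable hybrids, and how much DNA they received, would require recovering and genotyping marked progeny.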